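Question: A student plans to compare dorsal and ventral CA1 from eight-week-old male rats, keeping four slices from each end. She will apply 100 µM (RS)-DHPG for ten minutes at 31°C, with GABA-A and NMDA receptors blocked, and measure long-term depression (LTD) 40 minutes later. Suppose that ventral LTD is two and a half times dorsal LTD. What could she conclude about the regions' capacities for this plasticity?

Model answer: She would be inferring two upper limits from responses to a single concentration. Unless that concentration saturates the very response being measured, each value depends both on how high the curve eventually goes and on how far up it the tissue has been driven. Two tissues with identical limits can therefore respond quite differently.

Although 100 µM nearly saturates receptor assays, it lies on the steep part of both LTD curves, a discrepancy that is unexplained. The EC50 is around 70 µM ventrally and 120 µM dorsally, so ventral slices reach somewhat more than half of their maximum and dorsal slices somewhat less. Her values would understate both capacities and exaggerate the ratio between them. Ventral capacity does appear to be larger, but her experiment would establish only that ventral slices respond more to this treatment.

Since the customary concentration yields roughly half-maximal LTD, she needs to go much higher, to about 1 mM for the full dorsal effect. She should test vehicle, 10, 30, 100, 300 and 1,000 µM in separate slices, with 3 mM added dorsally to verify the plateau. Provided that each region's two highest concentrations give similar LTD, she can then fit Hill curves and compare maxima and EC50s in separate extra sum-of-squares F tests.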